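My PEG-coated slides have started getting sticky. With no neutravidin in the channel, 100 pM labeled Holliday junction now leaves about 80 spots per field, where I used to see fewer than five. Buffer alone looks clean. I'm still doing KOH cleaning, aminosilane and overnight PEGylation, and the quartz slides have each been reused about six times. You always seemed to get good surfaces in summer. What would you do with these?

I'd make a small batch with fresh PEG and fresh aminosilane, because my first suspect is hydrolyzed PEG ester. Poor coupling leaves exposed, positively charged amines that grab DNA. Your clean buffer control argues against fluorescent dirt, and the season matters mainly if moisture has been getting into the reagents.

Use an unopened lot of mPEG-SVA, and let it reach room temperature before opening. Dissolve it at about 200 mg/mL, with 2 to 3% biotin-PEG, in freshly made 0.1 M sodium bicarbonate at pH 8.5. Apply it immediately and incubate in a dark, humid box. An overnight reaction won't rescue dead ester. Follow with a second round of 25 mM MS(PEG)4 in the same buffer for at least 30 minutes to cap leftover amines, which may also rescue your existing slides.

Aminosilane is the next suspect, since it polymerizes once moisture enters the bottle. Replace it if it has been open for months or looks yellow or cloudy, and use fresh, dry solvent.

Six reuses shouldn't finish off quartz, but old coating and scratches do accumulate. Include new and reused slides in the fresh batch, and test them beside a current slide with the same 100 pM junction and no neutravidin. If both fresh preparations are clean, it was the reagents or storage. If only the reused slides stick, strip them with piranha under your lab's procedure, keeping it away from solvents and sealed containers, and retire any that are visibly scratched. If everything sticks, try another labeled DNA in fresh buffer, since the junction stock may have aggregated.

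If you need data this week, block for ten minutes with 0.2% Tween 20 or 0.1 to 0.5 mg/mL BSA, rinse, and proceed only if the control is back to a handful of spots. For the next batch, split the PEG into single-use dry aliquots, and store both those and the finished slides sealed with desiccant at −20 °C.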